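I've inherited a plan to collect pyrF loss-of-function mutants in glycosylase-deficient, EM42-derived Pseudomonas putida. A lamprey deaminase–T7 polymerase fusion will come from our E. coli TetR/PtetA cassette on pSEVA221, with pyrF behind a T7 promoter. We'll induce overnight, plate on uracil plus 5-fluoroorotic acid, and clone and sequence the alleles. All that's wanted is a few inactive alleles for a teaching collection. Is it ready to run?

The induction step implies that the mutator waits for my signal, and a repressor carried between species may not enforce that. This cassette can be nearly constitutive in P. putida, even at low copy number. Other labs' Tet results are mixed, so a timed experiment would call for checking the exact construct. Otherwise mutations arising from transformation onward would be credited to one night, inflating the rate.

Could that change what I deliver? I'm not reporting a rate or comparing induced with uninduced cells. An inactive allele is equally useful whether it arose before or after I added inducer. Each will also be cloned away from the mutator before sequencing, so the sequence will describe what we store.

Early expression may well happen, but it costs this job nothing. I'll run the plan as written.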